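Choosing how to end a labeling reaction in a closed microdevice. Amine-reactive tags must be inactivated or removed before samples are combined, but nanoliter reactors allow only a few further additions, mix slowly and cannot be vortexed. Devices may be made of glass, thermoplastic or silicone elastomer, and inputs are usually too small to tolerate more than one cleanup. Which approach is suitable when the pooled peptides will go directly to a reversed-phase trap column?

Quench each reactor with a single addition, then pool, acidify and let the trap column serve as the only cleanup. In glass and common thermoplastics, use hydroxylamine, which consumes NHS esters quickly and diffuses well without vortexing. In silicone (PDMS), use Tris, since hydroxylamine followed by formic acid can produce bubbles and darken the channels. The cause and concentration threshold are uncertain, so check your sequence in a blank device.

1. Add hydroxylamine to about 0.3 to 0.5%, for example one volume of fresh 2% solution to four volumes of reaction. For Tris, add one volume of 200 mM, pH 8, to three volumes.
2. Leave hydroxylamine for 15 minutes at room temperature near pH 8 to 8.5. Allow 30 minutes if it must diffuse over about a millimeter, and pump back and forth for longer paths. Give Tris an hour with shaking.
3. Pool only after quenching, flushing out with aqueous formic acid to about 1% final so that recovery and acidification share one step.
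4. Make sure the pH is below 3 and acetonitrile is below about 3%, then load and wash with 10 to 20 trap volumes to waste.

Tris or ammonium bicarbonate at about 50 mM also preserves hydroxylamine-sensitive modifications, though both are slower and leave more overlabeling on serine, threonine and tyrosine. If no further addition is possible, flush each reactor directly into excess acid, accepting some risk of cross-labeling in shared channels.

Some quenched tag survives the trap wash, so keep the reagent excess modest and exclude singly charged precursors.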